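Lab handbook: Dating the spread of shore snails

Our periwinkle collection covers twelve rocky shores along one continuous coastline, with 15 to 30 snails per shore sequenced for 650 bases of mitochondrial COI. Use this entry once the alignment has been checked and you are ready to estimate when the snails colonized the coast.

1. Fit Arlequin's spatial expansion model to each polymorphic shore and overlay the observed and expected mismatch distributions. The model allows one nonzero peak, so it can pass while τ ignores a second.

2. Plot the pooled distribution, because individual shores can lose a peak by chance. Confirm that its peaks recur within shores, since population structure also creates peaks.

3. If one consistent peak fits, use τ with its bootstrap interval. If two recur or τ values form two groups, never average, because shores may be dating different events.

4. In that case, simulate one and two expansions in SPLATCHE (two may require modification), matching our sample sizes and setting times from the peaks. Compare the data with the mean and 95% envelope of 1,000 replicates. Check individual replicates, which should vary as our shores do.

5. Date each supported peak as years = mode × g/(2μL), using generation time g in years, per-base rate per generation μ, and length L. Report ranges across shores and plausible rates.

6. Label double dates provisional, because validation is limited. Map haplotypes and check nuclear markers for secondary contact.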